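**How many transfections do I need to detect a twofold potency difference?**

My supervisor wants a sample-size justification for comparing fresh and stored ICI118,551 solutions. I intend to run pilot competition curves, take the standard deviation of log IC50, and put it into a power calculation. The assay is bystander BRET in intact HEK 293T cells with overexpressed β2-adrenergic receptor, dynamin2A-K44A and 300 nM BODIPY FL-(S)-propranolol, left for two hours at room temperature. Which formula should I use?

At room temperature, this assay gives more signal with low-dose ICI118,551 than with no competitor at all, and it does so despite K44A dynamin. A one-site competition model only goes downhill. Your pilot would therefore measure the scatter of a parameter from the wrong model, and extra replicates would not repair that.

Move the two-hour incubation onto ice, where the curve is regular and the IC50 is around 10 nM. Afterwards, add 5 μM native coelenterazine and read at 27 °C. Scale the 530/480 ratios so that wells lacking tracer are 0% and wells with only tracer are 100%, then fit each transfection separately.

For 80% power at a two-sided 5% level, a rough starting value is n = 16s²/d² per independent group. Here s is the standard deviation of log10 IC50, and d is 0.30 for a twofold difference. Finalize n with a t-based power calculator.

Cooling itself alters binding, so pilot and comparison need matching conditions. Incubate both on ice, and base your justification on s from the cold pilot.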